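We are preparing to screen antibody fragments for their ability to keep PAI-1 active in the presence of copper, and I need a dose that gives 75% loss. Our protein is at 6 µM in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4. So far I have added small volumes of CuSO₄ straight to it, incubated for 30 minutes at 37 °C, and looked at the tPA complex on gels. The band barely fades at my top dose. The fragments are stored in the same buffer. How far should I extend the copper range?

Extending the range now would give you an inflated dose, or the false impression that PAI-1 hardly responds to copper. The ammonium sulfate that keeps your stock active is also suppressing its inactivation. Halving activity in 30 minutes takes more than 1000 µM copper at 250 mM salt, but only about 150 µM at 100 mM. Change the reaction buffer first.

1. Leave the stock cold in its present buffer until you are ready.
2. Just before the assay, pass it through a spin desalting column equilibrated in 50 mM MOPS, 100 mM ammonium sulfate, pH 7.4 at 37 °C. Remeasure the protein and use it at 4 µM final. Simply diluting from 6 to 4 µM would leave at least 167 mM salt, which you cannot assume is low enough.
3. Exchange the fragments into that buffer too. Otherwise they will bring salt back and could look protective for that reason alone.
4. Prepare copper for final concentrations of zero and 5–1000 µM. Correct the pH beforehand, as it can fall by 0.2 units.
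5. Incubate for exactly 30 minutes at 37 °C, add equimolar tPA, and run non-reducing SDS-PAGE.
6. Divide each background-subtracted complex intensity by that of a copper-free sample treated identically. Expect that control to lose about a quarter of its activity unaided.
7. Plot the fraction against log copper and interpolate at 0.25. The answer should lie above 150 µM.
8. Confirm the dose at your screening protein concentration, after the full cold wait of a screening day.

The midpoints I have given are rough, so run the first titration in both buffers to see whether sensitivity returns for your preparation. If the exchanged sample still gives a flat curve, check its final salt before adding more copper. For promising fragments, measure half-lives with and without copper, since they may also alter baseline stability.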